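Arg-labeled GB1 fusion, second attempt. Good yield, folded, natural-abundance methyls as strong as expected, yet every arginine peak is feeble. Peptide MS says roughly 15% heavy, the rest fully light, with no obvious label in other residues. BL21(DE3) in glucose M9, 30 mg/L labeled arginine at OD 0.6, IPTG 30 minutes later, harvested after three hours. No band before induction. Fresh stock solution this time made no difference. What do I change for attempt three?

Raise the dose to 100 to 120 mg/L of free arginine (multiply by 1.2 for the hydrochloride), because 30 mg/L is very likely too little. Adding up what the cells and protein need suggests 30 to 50 mg/L, but that underestimates it, even though arginine inhibits its own synthesis. Incorporation tends to be sigmoidal in dose, staying low up to about 40 mg/L and climbing to a plateau around 80 to 120 mg/L. The cells make the rest themselves, which fits a mixture of fully heavy and fully light residues with no label elsewhere. Keep your timing, and if label is scarce, shrink the culture and keep the concentration.

The next possibility is that the cells keep making arginine even while plenty of yours is available, since B strains repress that pathway less tightly than K-12. A higher dose helps here too, as may adding the other 19 amino acids unlabeled at about 100 mg/L each. Keep lysine no higher than that, since it competes for uptake.

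Also check for unlabeled arginine coming from casamino acids, yeast extract or a large LB inoculum. If any is present, use an M9 starter and wash the cells into fresh medium before labeling. Leaky expression is unlikely to explain 85% light protein with no band before induction.

That dose threshold may not hold in every setup, so before scaling up, run 10 mL cultures at 40, 80, 120, 200 and 400 mg/L, which costs about 8 mg of label. Sample at one and three hours and send the gel bands for the same peptide MS. Incorporation that starts high and falls means the arginine is running out, so feed more an hour after induction or harvest earlier. If it is low at both times even at the top doses, synthesis is the problem. Use the lowest dose on the plateau, aiming for about 85 to 90%.

If none gets there, move to a DE3 arginine auxotroph, such as an argA or argH knockout. Alternatively, if you only need Nε signals, uniform 15N labeling is cheap and reliable, and those peaks sit well apart near 85 ppm.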